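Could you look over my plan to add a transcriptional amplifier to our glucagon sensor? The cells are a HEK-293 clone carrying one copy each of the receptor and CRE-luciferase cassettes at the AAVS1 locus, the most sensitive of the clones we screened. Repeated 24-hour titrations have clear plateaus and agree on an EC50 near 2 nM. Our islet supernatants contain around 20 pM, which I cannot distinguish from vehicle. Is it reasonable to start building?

Yes, start building. I would hesitate if that EC50 came from transient co-transfection, which can greatly understate sensitivity, probably because plasmid load varies so much between cells. In that case you would integrate the receptor and measure again first. Your cassettes already sit at a defined genomic site in a screened clone, so your curve describes the sensor you will actually use.

The shortfall also makes sense. The fraction of the response range is 1/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope. With a slope of one, 20 pM reaches only about 1%.

Add the amplifier to this clone and run it beside the unmodified parent, with identical medium and timing. Use vehicle and a full glucagon series in triplicate, adding extra points around 20 pM. Accept the design if those points give graded responses above the vehicle mean plus three standard deviations in independent runs. Watch the baseline, since an amplifier can raise background along with signal. Finally, confirm antagonist blockade, performance in islet medium and stability across passages.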